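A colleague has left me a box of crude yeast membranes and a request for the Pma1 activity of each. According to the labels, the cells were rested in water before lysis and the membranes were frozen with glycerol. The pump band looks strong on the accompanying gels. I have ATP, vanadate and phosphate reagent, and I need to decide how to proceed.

Membranes can contain plenty of Pma1 protein yet show no pump activity. Starvation cuts activity by around 80%, frozen storage roughly halves it even with glycerol, and whatever vanadate still inhibits may all be oligomycin-sensitive background.

So I will pilot one tube beside fresh, unstarved membranes, testing each with no inhibitor, 400 µM vanadate and 40 µM oligomycin separately. My Pma1 estimate is the vanadate-sensitive rate minus the oligomycin-sensitive rate. If that disappears into replicate scatter, I will record it as undetectable and make unstarved preparations to assay the same day.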